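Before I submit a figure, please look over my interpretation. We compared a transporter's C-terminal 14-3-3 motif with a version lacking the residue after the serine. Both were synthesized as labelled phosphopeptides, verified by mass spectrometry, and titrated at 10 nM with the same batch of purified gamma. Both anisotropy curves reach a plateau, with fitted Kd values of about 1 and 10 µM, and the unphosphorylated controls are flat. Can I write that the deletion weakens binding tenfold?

Anisotropy curves arise as a small labelled peptide joins a larger protein and tumbles more slowly. With the peptide well below Kd, the midpoint of the binding curve gives the affinity.

A deletion beside a phosphoserine becomes hard to interpret when the assay relies on a kinase, as trafficking and two-hybrid assays do. Reduced phosphorylation can then pass for lost affinity. Your phosphates were installed chemically and your protein is purified, so neither kinase preference nor phosphate removal enters the comparison. Your reading is right.

Finish the analysis in the ordinary way. Fit each independent titration to signal = baseline + amplitude × P/(Kd + P), with P as the gamma concentration. Inspect the residuals and make sure several points lie near each midpoint. Divide the mutant Kd by the parent Kd, and give the uncertainty across replicates.

You can then state that the deletion weakens phosphopeptide binding to gamma about tenfold. Name the isoform and the technique in the legend, since both affect absolute values. This claim needs no kinase experiment.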